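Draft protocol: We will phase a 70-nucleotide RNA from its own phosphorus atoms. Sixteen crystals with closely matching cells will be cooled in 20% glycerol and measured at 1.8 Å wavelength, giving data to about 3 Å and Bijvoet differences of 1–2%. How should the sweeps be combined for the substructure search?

Comments: The quantity sought is barely larger than the errors of putting separate measurements on a common scale. Such errors can persist through averaging, so a real effect looks absent. Here the phosphorus signal could vanish, and the RNA would be wrongly judged to need a derivative.

In weak sulfur SAD, changing the merging program can turn failure into a solution, probably by reducing those errors. For phosphorus this is a suspicion, so test it before rejecting crystals or growing more.

1. Index all sixteen consistently, and keep Friedel mates separate.
2. Merge them in phenix.scale_and_merge, which uses local scaling and anomalous weighting, and also in AIMLESS.
3. Compare half-set anomalous correlations and SHELXD searches. A better merge should score higher and may give a distinct group of solutions.
4. If both are weak, add low-dose sweeps, taking a multiplicity near 250 as a rough guide.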